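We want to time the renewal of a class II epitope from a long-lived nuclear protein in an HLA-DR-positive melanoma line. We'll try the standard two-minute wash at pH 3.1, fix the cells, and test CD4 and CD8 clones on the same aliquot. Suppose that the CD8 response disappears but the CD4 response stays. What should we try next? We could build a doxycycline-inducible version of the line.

Most people would suspect the buffer, but losing the CD8 response would show that it was working.

The step I'd question is going from "it withstands this treatment" to "it can't be removed". A failure under one set of conditions says little about others, and it can push you towards a substitute that measures something else. Your inducible line would time protein accumulation as well as renewal. In B-lymphoblastoid cells that adds days for stable nuclear antigens, and it might make your melanoma look similarly sluggish.

Try a longer, cold wash first. In lymphoblastoid cells, 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice can remove class II as well as class I epitopes, and presentation then resumes. It isn't established that duration alone makes the difference, or that melanoma cells will tolerate it, so run a pilot. Neutralise with excess complete medium, wash, and fix an aliquot at once. You need CD4 recognition near background, restored stimulation with added peptide, and good survival in culture. If you get all three, reculture stripped and unstripped cells together and compare fixed samples over several days.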